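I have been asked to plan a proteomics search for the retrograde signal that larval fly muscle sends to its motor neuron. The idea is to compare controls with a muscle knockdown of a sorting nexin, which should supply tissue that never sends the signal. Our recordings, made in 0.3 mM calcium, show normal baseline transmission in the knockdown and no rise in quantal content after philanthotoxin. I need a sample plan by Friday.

Recordings like these come from two events in sequence. Receptor block induces a homeostatic signal, and the terminal expresses it by releasing more vesicles. A flat result could reflect either event, and expression can fail completely in low calcium yet work at physiological levels. Neither the muscle driver nor the normal baseline excludes that. My supposedly silent tissue might be signalling.

Before collecting samples, I will record both genotypes, with and without toxin, at 1.5 mM calcium and unchanged magnesium. I need two-electrode voltage clamp because large potentials sum nonlinearly. Quantal content is mean evoked amplitude divided by mean miniature amplitude, so halved miniatures should double it within each genotype.

If the knockdown recovers, I will incubate with toxin at 0.3 mM, switch to 1.5 mM and record immediately, leaving little time for fresh induction. Full compensation would argue that induction was intact, and I would need another line for the proteomics.

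Recovery is documented for only one pathway, so I cannot assume it. Failure throughout would keep this line a candidate, though it would not prove that the signal is missing.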